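A strong change in one part of a sample fades when measured together with the rest.

The kinase Akt, for example, binds a tiny share of certain protein complexes and alters their composition. Collect all the complexes and nothing seems to happen. Collect only those attached to Akt and the change appears.

Likewise, the protein DLC1 suppresses Rho signalling at a cell's bottom membrane while total activity holds up. Only imaging that membrane reveals it. Both measurements succeed by isolating the responsive pool.

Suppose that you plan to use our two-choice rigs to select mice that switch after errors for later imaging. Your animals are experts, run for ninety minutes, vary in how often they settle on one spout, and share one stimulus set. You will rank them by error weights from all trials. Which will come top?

The ranking may favour those that disengage least, because each score mixes pools. Engaged errors are the responsive pool. One-spout errors go beyond diluting them and pull towards repetition, so a good switcher can receive the opposite sign and be discarded.

We advise checking each mouse for positive error weights that persist undiminished over seven lags, and for more repetition after longer error runs. Engagement cannot be isolated physically, so make a latent-state model (GLM-HMM) your primary analysis. Choose among one to four states using held-out sessions, assign trials at 0.8 posterior probability, and rank on engaged weights, with error counts alongside.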